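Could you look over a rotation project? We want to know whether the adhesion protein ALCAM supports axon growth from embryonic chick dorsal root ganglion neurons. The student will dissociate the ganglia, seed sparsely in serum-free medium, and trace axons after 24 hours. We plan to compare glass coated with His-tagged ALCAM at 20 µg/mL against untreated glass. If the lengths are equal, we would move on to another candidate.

Your untreated glass is what catches my eye. In sparse, serum-free, one-day chick sensory cultures, axons grow as long there as on ALCAM-coated glass, although ALCAM supports growth when tethered on a nonstick surface.

This varies from lab to lab, so have the student run bare glass, any underlayer alone, laminin as a positive control, and ALCAM from 0.02 to 50 µg/mL. Keep ordinary coating if ALCAM clearly outperforms its underlayer and follows dose. Empty blanks with growth only on laminin call for checking ALCAM's binding and activity.

If the blanks do at least as well and dose barely matters, verify that ALCAM bound. Then use glass carrying 5 nm gold dots, 29–86 nm apart, with polyethylene glycol (PEG) blocking the gaps. Capture the His tag on the dots through a nickel-loaded thiol-nitrilotriacetic acid linker. PEG-only glass must stay cell-free, and linker-only dots will show whether growth needs ALCAM. Judge growth against those controls, because axon lengths won't exceed those on bare glass.

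The student asks, "What makes plain glass work so well, and would the answer change our plan?"

Background adhesion is the likely explanation, perhaps through proteins the cells shed, but that is unproven. The plan holds either way, since PEG eliminates background attachment in these cultures. Run the expanded comparison, and keep ALCAM on your list in the meantime.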